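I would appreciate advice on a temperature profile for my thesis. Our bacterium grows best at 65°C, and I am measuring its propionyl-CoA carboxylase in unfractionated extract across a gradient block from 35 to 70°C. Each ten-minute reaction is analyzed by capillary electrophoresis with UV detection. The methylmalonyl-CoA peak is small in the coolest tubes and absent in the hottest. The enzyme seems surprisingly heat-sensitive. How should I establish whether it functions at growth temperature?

Your profile shows how much thioester survives, and heating can speed its hydrolysis as well as its synthesis. The hottest tubes could contain an active carboxylase whose product ends up as free methylmalonate, which lacks the CoA chromophore. The deciding experiment is to look for that acid at 65°C. Succinate is a poor substitute, since hydrolysis can preempt all further metabolism.

1. Prepare 100 mM Tris at pH 7.8 containing 40 mM NaH¹³CO₃, 1 mM propionyl-CoA, 5 mM ATP, 5 mM MgCl₂ and 5 mM dithioerythritol. Make separate controls lacking ATP or propionyl-CoA.
2. Start with extract at 65°C, and stop aliquots immediately and after 5 and 10 minutes.
3. Evaporate them under nitrogen. Do not heat them in acid, because malonates can lose CO₂.
4. Derivatize for half an hour at 70°C in equal volumes of anhydrous acetonitrile and MTBSTFA.
5. Run GC-MS alongside methylmalonate and succinate standards, assigning these isomers by retention time. Record the [M−57]⁺ fragment at m/z 289 for unlabeled methylmalonate and 290 for labeled.
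6. Remove the natural isotope contribution from 290. It is about 24% of 289, and your unlabeled standard supplies the exact value.

If the excess label grows only in the complete mixture, the enzyme functions at 65°C. Before plotting a new temperature profile, calibrate recovery and include residual thioester and any downstream products.

Finally, measure how fast added methylmalonyl-CoA decays in extract at each temperature, since this explanation has not been widely tested. Calculate k as 0.693 divided by the half-life. Assuming constant synthesis, electrophoresis sees the fraction (1 − exp(−kt))/(kt), so a thirty-second half-life would hide over nine tenths of your ten-minute product. Wherever the spike is stable, you can trust the direct readings. Wherever it is lost but no methylmalonate appears, measure later pathway products.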